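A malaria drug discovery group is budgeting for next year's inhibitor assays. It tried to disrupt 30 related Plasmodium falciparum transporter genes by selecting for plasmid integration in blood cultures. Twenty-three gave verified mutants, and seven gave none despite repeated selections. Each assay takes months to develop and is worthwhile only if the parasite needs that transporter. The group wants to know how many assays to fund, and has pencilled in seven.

The budget depends on how many of the seven are essential, so consider the two routes to an empty dish.

A fraction p of genes is essential, and we assume these always fail. The remainder fail at a rate f through construct or locus problems, which persist across repeats. The total failing fraction is therefore

q = p + (1 − p)f.

Dividing the first route by the total gives

P(essential | failure) = p / [p + (1 − p)f],

and rearranging the first equation gives p = (q − f)/(1 − f).

For this technique, allow for roughly one dispensable gene in six failing. With q = 7/30, p is 0.08, so only about a third of the candidates would be essential. That value of f rests on little evidence and should be checked using known dispensable targets. If it were a quarter, technical failure could explain all seven.

Record the seven as undetermined and fund conditional excision first. Commit to an assay when confirmed gene loss stops proliferation while mock-treated parasites keep growing.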